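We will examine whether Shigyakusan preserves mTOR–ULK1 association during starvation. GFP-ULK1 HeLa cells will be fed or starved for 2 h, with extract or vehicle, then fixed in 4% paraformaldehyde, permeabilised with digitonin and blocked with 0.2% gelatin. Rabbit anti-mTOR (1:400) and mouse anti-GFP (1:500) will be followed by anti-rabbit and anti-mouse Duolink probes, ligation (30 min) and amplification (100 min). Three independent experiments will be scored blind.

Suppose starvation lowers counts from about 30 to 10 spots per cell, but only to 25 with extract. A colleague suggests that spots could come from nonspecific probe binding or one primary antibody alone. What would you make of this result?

A Duolink spot forms when the two different probes sit close enough, within roughly 40 nm, to template a DNA circle that is then amplified. One primary antibody ordinarily recruits only one probe and cannot complete that circle. Spots from a single primary therefore require cross-species binding or a stray second probe nearby, both normally uncommon with these reagents.

The size of this background matters more than its existence. If it is similar across conditions, it cannot exceed the roughly 10 spots in starved vehicle cells, and subtracting even all 10 leaves 20, 0 and 15. The extract's advantage is unchanged. To explain the result, nonspecific binding would have to add about 15 spots per cell specifically after extract treatment, despite washing, fixation and identical staining. That is unlikely, and it should also inflate counts in fed cells given extract. Omitting each primary in turn, including on extract-treated cells, would document the background and expose any fluorescent extract deposits.

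A second possibility is that counts follow the amount of GFP-ULK1, since abundant proteins can be neighbours by chance. Without any preserved association, the extract would need to maintain roughly two and a half times as much tagged protein as vehicle over just two hours. That is a large change for this interval, and GFP intensity in the same cells would reveal it. If the extract did nothing to association or abundance, starved cells should show about 10 spots with either treatment.

Provided the difference holds across the three experiments and fed cells with extract remain near 30, the result supports Shigyakusan preserving mTOR–ULK1 association during starvation. The loss shrinks from 20 spots to 5, so about three quarters of it is prevented. The colleague's suggestion merits routine omission controls but is a poor explanation of this pattern. The finding concerns proximity in cells and does not by itself establish direct binding or mTOR kinase activity.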